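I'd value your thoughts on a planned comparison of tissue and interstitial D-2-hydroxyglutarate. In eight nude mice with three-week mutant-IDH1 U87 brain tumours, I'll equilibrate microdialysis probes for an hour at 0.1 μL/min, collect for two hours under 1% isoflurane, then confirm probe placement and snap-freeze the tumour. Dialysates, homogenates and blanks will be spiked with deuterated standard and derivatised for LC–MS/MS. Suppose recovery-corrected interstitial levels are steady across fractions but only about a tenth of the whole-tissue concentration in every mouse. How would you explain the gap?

A molecule of D-2-hydroxyglutarate is made in the tumour cell's cytosol and, being doubly charged, leaves mainly through transporters. Once outside, it diffuses into surrounding brain or is cleared. The probe samples this drained compartment, whereas the homogenate mostly samples cells.

Probe insertion could spill cell contents, but that would narrow the gap and produce falling fractions. The probe could also deplete its surroundings or be imperfectly calibrated, but recovery at 0.1 μL/min is usually high, and erasing the gap would require a tenfold error.

The cells remain perfused during three hours of light anaesthesia, then become ischaemic before freezing. A few minutes could alter fast-turnover metabolites, but could hardly multiply an already large, probably millimolar, pool tenfold.

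The likeliest explanation is therefore a real concentration gradient, maintained by intracellular production, limited export and extracellular clearance. Assuming roughly 20% extracellular space, the intracellular concentration is about 1.2 times the whole-tissue value, or about twelve times the interstitial level, and only around 2% of the total lies outside cells. The dialysate is thus the better estimate of what neighbouring cells encounter.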